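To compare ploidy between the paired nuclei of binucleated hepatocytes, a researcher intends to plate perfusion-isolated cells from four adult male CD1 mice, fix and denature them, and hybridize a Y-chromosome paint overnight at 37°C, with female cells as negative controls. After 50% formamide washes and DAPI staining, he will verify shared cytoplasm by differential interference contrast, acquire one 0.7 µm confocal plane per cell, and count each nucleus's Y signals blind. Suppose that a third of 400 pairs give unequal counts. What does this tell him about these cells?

Counting Y signals measures ploidy only if every Y chromosome in each nucleus can be seen. A male diploid nucleus has one and a tetraploid nucleus has two, so a single missed signal changes the assignment.

Hepatocyte nuclei are roughly 7 to 12 µm across, and a Y territory spans roughly 1 to 2 µm. Even allowing for flattening on the slide, one 0.7 µm plane will miss many of these territories. Two identical diploid nuclei will often score one and zero, and two tetraploid nuclei will often score two and one. For illustration, if each Y had an independent one-in-four chance of being captured, about 38% of perfectly matched diploid pairs would look unequal. Blind scoring and female controls cannot reveal signals outside the plane, although frequent zero counts in male nuclei would expose the problem.

The result therefore does not show that paired nuclei differ in ploidy, because sampling alone could produce it. He should recount from z-stacks spanning both nuclei and check any remaining mismatches against integrated DAPI intensity.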